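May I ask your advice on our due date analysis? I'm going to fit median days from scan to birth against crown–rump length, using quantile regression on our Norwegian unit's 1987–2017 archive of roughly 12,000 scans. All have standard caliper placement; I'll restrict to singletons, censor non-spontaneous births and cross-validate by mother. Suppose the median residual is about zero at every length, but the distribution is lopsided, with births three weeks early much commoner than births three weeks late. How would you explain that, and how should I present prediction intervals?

The first thing to weigh is that the two tails aren't observed equally. Early spontaneous births are recorded, whereas pregnancies heading for three weeks late are nearly always induced first. A histogram of spontaneous births alone would therefore exaggerate the asymmetry. Censoring handles this within the observed range, provided you use a censored quantile method and treat the validation residuals the same way. It can't recover the tail beyond the point where virtually everyone has been delivered, but routine post-term induction comes well after the median and should barely affect it.

Censoring may also be informative, since women delivered for pre-eclampsia or growth restriction might otherwise have laboured early. They are a small minority, so I'd expect a shift in the median of a day or so at most, as a rough estimate. Induction policy will also have changed over thirty years, which mainly affects how much of the upper tail each period reveals.

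Neither issue is likely to have created your pattern. Infection, membrane rupture and placental problems can start labour many weeks early, while the chance of labour rises steeply after term, leaving very few pregnancies to continue three more weeks. Dating error from crown–rump length is only a few days and roughly symmetric. A zero median residual just means that half of births fall on each side, whatever the lengths of the tails.

I would explain the result as the real left skew of pregnancy duration, with a well-centred median prediction. Present asymmetric intervals from directly fitted quantiles, such as the 10th to 90th and, where supported, the 5th to 95th, rather than a mean plus or minus standard deviations. Check each tail's coverage in held-out mothers, allowing for censoring, and in recent years separately. Say that the intervals describe spontaneous onset, and flag any upper limit beyond your usual induction time as poorly determined.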